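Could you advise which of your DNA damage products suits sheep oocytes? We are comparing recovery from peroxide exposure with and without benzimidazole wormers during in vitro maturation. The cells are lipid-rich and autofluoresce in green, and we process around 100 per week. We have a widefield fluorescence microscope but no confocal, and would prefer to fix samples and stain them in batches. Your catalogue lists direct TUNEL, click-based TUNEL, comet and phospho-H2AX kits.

The phospho-H2AX kit is the best fit, with a far-red label to avoid the green autofluorescence, or red if your microscope lacks a Cy5 filter set. It suits batch staining and is generally more sensitive than TUNEL to sublethal damage. Confirm sheep reactivity for the antibody before ordering in bulk, although the epitope is well conserved.

Denude the oocytes, fix in 4% paraformaldehyde for 20 to 30 minutes, and store at 4 °C in PBS with 0.1% PVA for up to a week or two. Flatten them gently under the coverslip and measure intensity within a DAPI mask, as counting foci is difficult on widefield.

Of the other kits:

- Click-based TUNEL in far-red is useful for confirming heavy damage or fragmentation.
- Alkaline comet best detects the single-strand breaks that peroxide mainly causes, but needs unfixed cells, so reserve it for a confirmatory subset.
- Direct TUNEL is the least suitable if its label is green.

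Benzimidazoles disrupt microtubules and can delay maturation, so record meiotic stage and compare like with like. In damaged mouse metaphase I oocytes, the related drug nocodazole disorganises chromosomes during recovery and lowers TUNEL while breaks persist. Whether wormers do this in sheep is uncertain, so if you use TUNEL, check chromosome shape and confirm any apparent recovery in the peroxide plus wormer group by comet.

Include wormer-only, vehicle and no-primary controls, plus a group fixed shortly after peroxide as your recovery baseline. Staining groups of 10 to 20 in small drops should keep reagent use modest at 100 oocytes a week.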